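What else goes into an assay when you add the sample? Marine chemists measure positively charged surfactants with a dye. If they pool their extracts, negatively charged surfactants come too and hide the positive ones, probably by pairing with them. The water then seems to contain little or none.

Vaccine testers meet a related problem with the preservative thimerosal. It follows the sample onto an antibody assay plate and weakens the signal, possibly by damaging the proteins there. Since less signal means more antigen in that assay, potency can be overstated. Each measurement responds to a bystander.

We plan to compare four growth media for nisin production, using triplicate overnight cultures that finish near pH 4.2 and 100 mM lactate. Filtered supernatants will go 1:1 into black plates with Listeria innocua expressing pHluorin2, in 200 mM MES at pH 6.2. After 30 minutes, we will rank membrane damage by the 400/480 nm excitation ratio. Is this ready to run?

Spent medium also carries bystanders that could disturb detection, in this case acid and lactate. The examples cannot tell us how, but this sensor is known to be vulnerable: its fluorescence can fade and both excitation peaks vanish, even with this much MES. Nobody has established why. False positives and false negatives are both possible, so the best medium might be discarded. Amend the plan first.

1. Bring all supernatants to pH 6.2 with NaOH.
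2. Include sterile media, neutralized non-producer supernatant and cells permeabilized with 10 µg/mL nisin.
3. Add excitation at 440 nm, collecting all emission at 520 nm.
4. Rank only wells where F440 is below (F400 + F480)/2, confirming a trough between the peaks. Check the pH of the rest and repeat them.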